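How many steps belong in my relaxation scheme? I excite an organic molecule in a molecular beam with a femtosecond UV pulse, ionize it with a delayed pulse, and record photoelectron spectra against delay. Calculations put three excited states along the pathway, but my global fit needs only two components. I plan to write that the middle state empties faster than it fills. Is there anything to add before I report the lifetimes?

A photoelectron band arises mainly when the probe removes the excited electron and leaves the existing hole in place. A state with a deep hole therefore ionizes to a high cation state. If your probe cannot reach that, even a long-lived intermediate gives almost no signal, and the fit makes the cascade look too fast.

Before writing that sentence, calculate each state's dominant configuration and remove the excited electron to identify its cation. Then estimate the electron kinetic energy, with both states at the excited state's geometry:

eKE ≈ E(probe) − [E(correlated cation) − E(excited state)].

Negative or marginal values mark possible blind spots. Treat triplets separately, especially those without a low-lying singlet counterpart, since visible singlets cannot vouch for them.

For a flagged state, finer delays will not help. Use an extreme-ultraviolet probe and inspect high binding energies, or run transient absorption at the same pump wavelength. The estimate only suggests invisibility, but seeing the intermediate accumulate would rule out your explanation. If all the cation states are comfortably accessible, fast decay or overlapping bands become the better candidates.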